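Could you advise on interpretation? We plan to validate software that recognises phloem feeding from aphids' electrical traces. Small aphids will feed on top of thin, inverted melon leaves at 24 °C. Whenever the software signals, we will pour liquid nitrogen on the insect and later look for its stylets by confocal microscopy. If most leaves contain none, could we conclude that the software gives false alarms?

Between your signal and your inspection, a liquid runs over something that is only loosely secured. Such objects can be carried off, making a preparation loss look like a biological absence. Histologists face this when slices of porous aerogel implants detach from slides during staining, leaving holes that resemble resorption.

In your case, the stream tends to dislodge the aphid and take its stylets out with it. Correct calls would be scored as errors, so empty leaves could not establish false alarms. Judge the software only on visible tips in identifiable cells.

To get more of those, pour on the leaf face opposite the insect. Secure leaf and wire to a rotating holder, let the aphid settle, and turn it underneath. Keep recording to confirm that the waveform lasts until freezing. Even with perfect software, expect half to two thirds of these attempts to lack stylets. For twenty scorable calls, plan 40 to 60 freezes, with extras for dissection.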